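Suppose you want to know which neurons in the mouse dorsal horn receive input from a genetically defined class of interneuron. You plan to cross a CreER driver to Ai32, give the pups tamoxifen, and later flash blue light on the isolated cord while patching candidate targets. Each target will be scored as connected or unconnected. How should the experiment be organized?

A light-evoked synaptic current arises when opsin passes enough current to fire a presynaptic cell, and that cell contacts your target. Roughly, for one input:

P(response) = P(spike) × P(connection) × P(release).

Silence therefore argues against a connection only when P(spike) is high, which fluorescence cannot establish. In young Nos1-CreER;Ai32 cord under modest light, labelled neurons stay below threshold one week after tamoxifen. Their currents are much larger at three weeks, probably because opsin accumulates. Even some constitutively expressing populations miss spikes at 2 Hz.

The procedure follows from raising that first term and then measuring it. Leave about three weeks after induction. Patch labelled cells in your mapping preparation, with your mapping light, and count spikes over ten 5 ms pulses each at 0.1, 2 and 10 Hz. Measure photocurrent during a 500 ms step at −70 mV. If currents are tiny and spikes absent, retest later or increase the light.

Once the cells fire, map at 0.1 Hz and confirm responses of short, constant latency with tetrodotoxin plus 4-aminopyridine.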